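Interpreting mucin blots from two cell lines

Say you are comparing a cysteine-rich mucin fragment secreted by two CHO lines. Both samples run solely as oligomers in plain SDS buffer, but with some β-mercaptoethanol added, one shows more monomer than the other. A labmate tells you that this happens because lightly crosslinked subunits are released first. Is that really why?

That explanation is possible, but it hasn't been demonstrated. Crosslinking during preparation, together with unequal expression or loading, might also contribute.

All-oligomer lanes can mask differences, so pursue the comparison under controlled partial reduction. Use independent harvests matched for expression, protein concentration and loading. Beginning at 4% final β-mercaptoethanol, with time and temperature fixed, tune one common dose until monomer and oligomer both appear. Calculate oligomer/(monomer + dimer + oligomer). If the gap persists, conclude that one line's product retains more oligomer after treatment, and report it in those terms.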